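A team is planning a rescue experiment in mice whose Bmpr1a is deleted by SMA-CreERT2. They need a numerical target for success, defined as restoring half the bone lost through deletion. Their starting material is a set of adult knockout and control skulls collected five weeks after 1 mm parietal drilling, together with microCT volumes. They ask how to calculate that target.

New bone is roughly 10% outer, 30% edge and 60% dural. With fractional losses a, b and c, measured volume falls by

(1 − old bone fraction) × (0.1a + 0.3b + 0.6c).

This driver largely spares dura, so c ≈ 0. With 70% old bone, halving the other sites lowers volume just 6%, leaving a 3% rescue to detect.

Measuring each site directly removes both dilutions. Trace the three new bone areas separately on central sections, following cement lines. At each reporter-confirmed site, compare per-mouse averages between genotypes and, where there is a loss, set the target midway between their means.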